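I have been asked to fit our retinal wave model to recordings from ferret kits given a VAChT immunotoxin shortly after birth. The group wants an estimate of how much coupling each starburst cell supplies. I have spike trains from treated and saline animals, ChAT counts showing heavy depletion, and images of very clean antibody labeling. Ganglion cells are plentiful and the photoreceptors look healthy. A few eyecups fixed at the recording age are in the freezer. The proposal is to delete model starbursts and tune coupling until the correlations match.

A quick fit would charge every effect of the injection to starburst coupling, including the effects of losing other cells. Those clean images show where the antibody binds after fixation. Death depends on uptake and vulnerability in a living, developing retina, and horizontal cells can be hit as hard as the target while photoreceptors look fine. Nobody here has counted them, so that comes before any fitting.

I will cut the eyecups vertically, which exposes every layer and stretches the tissue across several stains. Treated and saline sections must come from matching eccentricities.

ChAT gives me starbursts. The choice that matters most is the second stain, and I will use calretinin because it reveals both A- and B-type horizontal cells in ferret, along with some ganglion cells. Brn3a will give me a separate ganglion cell count, and DAPI will let me measure retinal thickness.

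I must tally classes separately by shape and position, looking for horizontal cells along the outer edge of the inner nuclear layer. A pooled calretinin count could conceal the disappearance of a sparse population.

Using cells per millimeter, with one value per animal, I will calculate loss = 1 − (treated density / control density) and set each class beside the starburst figure. With so few animals, losing a quarter of a class could miss significance, so I cannot treat a large p-value as sparing.

Any surprise needs a second marker, since a living cell may simply express less protein. Calbindin will serve for A-type horizontal cells and also show some amacrine cells.

The evidence for this collateral loss is narrow, and its effect on waves is unknown, so our preparation could go either way. If another class is substantially depleted, I will describe the recordings as the outcome of a mixed lesion. They would still be useful for studying disrupted circuitry, but coupling per starburst cell would have to await an independent, more selective manipulation.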